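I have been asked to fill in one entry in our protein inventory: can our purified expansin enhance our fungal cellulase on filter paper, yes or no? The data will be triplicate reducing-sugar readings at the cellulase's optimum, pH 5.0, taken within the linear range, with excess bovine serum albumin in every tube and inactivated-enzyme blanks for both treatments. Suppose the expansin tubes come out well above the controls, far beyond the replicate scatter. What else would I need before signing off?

My first thought is whether one pH is enough. It can fail when the optimum shows nothing and someone concludes that the expansin is useless. EXLX1 with Equisetum hetero-trans-β-glucanase is the known example: in vitro, stimulation of cellulose grafting is insignificant at the optimum of 5.5, although it is moderate at 6–6.8 and greatest at 4.5. With a flat result, I would therefore want matched comparisons near pH 4 and 6 as well.

Here, though, I would already be seeing enhancement at the optimum, and the inventory asks only whether it occurs. No result at another pH could undo that. More buffers would tell me where the benefit is largest, which nobody has asked.

The controls cover what they need to. Albumin in every tube deals with a general effect of added protein, and the blanks deal with any sugar carried in with the expansin. I will subtract those blanks, record the difference and the ratio with their scatter, and on such readings enter "yes, at pH 5.0" without ordering further assays.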